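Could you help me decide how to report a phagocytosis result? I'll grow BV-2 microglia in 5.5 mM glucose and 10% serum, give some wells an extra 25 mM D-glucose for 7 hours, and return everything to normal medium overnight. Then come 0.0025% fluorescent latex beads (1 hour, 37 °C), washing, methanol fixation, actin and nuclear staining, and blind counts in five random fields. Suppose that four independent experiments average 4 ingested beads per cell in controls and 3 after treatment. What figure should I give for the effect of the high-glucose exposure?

Let's start with the glucose, which also adds about 25 mOsm, roughly 8% of the medium's osmolarity. Cells correct such a modest volume change within minutes to hours, and ours then recover overnight. It would have to leave a quarter of uptake suppressed the next day, which is unlikely. A matched mannitol arm would test that, but our figure describes the exposure either way.

Next we have the beads, washing and methanol. Serum coats the beads equally in both groups, and some may remain stuck outside. Methanol can also weaken phalloidin staining, if that is our actin label, making cell boundaries harder to judge. These effects should be shared, so they would tend to blur a difference. Even half an external bead per cell would only move the reduction from 25% to about 29%.

We should report a 25% reduction in bead uptake, from 4 to 3 beads per cell, or 75% of control, with an interval calculated from the four experiments. We should describe it as the effect of 7 hours at 30.5 mM versus 5.5 mM glucose, measured after overnight recovery.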